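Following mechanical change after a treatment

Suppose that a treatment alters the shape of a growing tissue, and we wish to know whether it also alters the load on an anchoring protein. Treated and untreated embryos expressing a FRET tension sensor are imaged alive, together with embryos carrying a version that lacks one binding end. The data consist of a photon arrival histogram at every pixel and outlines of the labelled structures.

It is tempting to call the truncated construct zero and measure everything from there. Usually it does show higher FRET, and hence a shorter donor lifetime. Removing an anchor may, however, change the module's conformation or attachments. Either might explain why certain nuclear envelope controls read longer than their sensors in mouse embryos. How widely this occurs is unknown, so the baseline must be verified locally.

1. Measure a donor-only construct, expecting the longest lifetime. It sets zero FRET for E = 1 − τ(sensor)/τ(donor-only), leaving zero force undetermined.
2. Establish that control and sensor occupy the same structures, and compare their means. Their spreads need not differ.
3. Measure the control in every region and condition being compared. It should stay constant, and changes common to both constructs point to an artefact.
4. Demonstrate that the full-length sensor responds to force. Rho-kinase inhibition should lower its lifetime against vehicle. Apply stretch as well, examining variance alongside the mean, because broadening may be the only response.

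A correctly located, stable control qualifies as a baseline when it reads shorter and relaxation draws the sensor towards it, even incompletely. A control that reads longer should not be subtracted, and does not demonstrate compression.

All these comparisons depend on sound fitting, since autofluorescence shortens apparent lifetimes and late background lengthens them. Model the whole field as A·exp(−t/τauto) + B·exp(−t/τsignal), convolved with a measured or fitted Gaussian instrument response. Use Poisson maximum likelihood, retaining two components only when supported. Sum each structure's photons over frames, for example six in ten minutes, at the cost of time resolution. With τauto and the response fixed, refit the amplitudes and τsignal, and report τsignal alone. Scan possible end points and cut the tail using a single automatic goodness-of-fit criterion.

Finally, express the result as a relative difference between treated and untreated sensor embryos, counting each embryo once.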